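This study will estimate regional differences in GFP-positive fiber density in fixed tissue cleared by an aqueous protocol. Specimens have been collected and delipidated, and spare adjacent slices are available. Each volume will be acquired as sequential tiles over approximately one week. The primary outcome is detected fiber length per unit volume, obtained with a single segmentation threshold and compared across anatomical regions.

**Rationale.** A fixed threshold assumes stable brightness. GFP declines through bleaching and room-temperature storage, so late tiles may yield falsely low densities even with minimal exposure.

**Preparation.** The matching solution, 2% agarose mount and imaging bath will all contain 1% (w/w) EDTP (Quadrol, not EDTA) to raise brightness and slow the decline. Specimens will equilibrate in darkness at 25 °C, with daily changes, until transparent. We will record refractive index, pH and tissue dimensions.

**Validation.** Because week-long protection is poorly quantified, adjacent slices will first undergo the planned schedule in supplemented, plain and pH-matched plain medium. We will calculate retention as (final signal − final background) / (initial signal − initial background). Initial readings will follow equilibration so that brightening cannot conceal loss. Fields viewed only at the beginning and end will estimate storage fading.

**Interpretation.** Some loss is still expected. We will reacquire the first tile after every run and segment it again. Regional differences that follow acquisition order and are comparable to that tile's loss will be reported as unresolved.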